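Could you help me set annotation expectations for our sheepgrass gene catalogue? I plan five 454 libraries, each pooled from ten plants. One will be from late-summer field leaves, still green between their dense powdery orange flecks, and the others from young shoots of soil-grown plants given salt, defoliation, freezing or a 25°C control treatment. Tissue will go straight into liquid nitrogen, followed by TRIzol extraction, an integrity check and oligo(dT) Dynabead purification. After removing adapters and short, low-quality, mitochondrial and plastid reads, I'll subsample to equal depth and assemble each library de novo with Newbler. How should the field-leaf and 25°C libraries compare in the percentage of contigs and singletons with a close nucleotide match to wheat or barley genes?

My readout here counts any polyadenylated RNA in the tissue, whoever made it, so I need to consider microbes. Bacterial RNA is largely excluded by oligo(dT), and ordinary surface fungi or endophytes on young shoots should contribute very little.

But dense, powdery orange flecks on late-summer grass sound like sporulating rust. Rust grows through living leaf tissue, so the green areas don't reassure me. Its mRNA is polyadenylated and will pass through the beads and organelle filters, and the RNA can look perfectly intact. With dense pustules, I would roughly expect tens of percent of reads to be fungal. These will form their own contigs and singletons, mostly without close cereal matches, and displace plant reads at equal depth. Without the infection, I would expect similar match rates, since leaf age mainly changes which grass genes are expressed.

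I therefore expect the field-leaf library to have a markedly lower wheat or barley match percentage than the 25°C library. For illustration, if the control matched at 75% and a third of field sequences were fungal, the field figure would be about 50%. I would search against Puccinia and cereal genomes together, remove fungal sequences and recalculate before calling anything sheepgrass-specific. Better still, I would collect leaves without pustules.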